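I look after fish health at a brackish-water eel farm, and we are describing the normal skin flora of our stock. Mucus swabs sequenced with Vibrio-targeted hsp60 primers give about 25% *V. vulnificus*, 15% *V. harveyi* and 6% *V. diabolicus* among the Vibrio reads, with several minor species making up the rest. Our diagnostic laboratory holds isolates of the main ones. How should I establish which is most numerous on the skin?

Your apparent leader may not lead in cells. Like *V. cholerae*, *V. vulnificus* tends to take more than its share of hsp60 reads, probably about double at the level you see. Each has the gene on both chromosomes, though primer affinity may matter too. Meanwhile, *V. harveyi* can read somewhat low and *V. diabolicus* severalfold low. These expectations have a narrow basis, so measure them with your own strains.

1. Classify against a reference containing both gene copies, and add the copies together for each species.
2. Ask the laboratory for even and uneven mixtures of counted cells, and process them exactly like swabs, including extraction.
3. From the even mixture, obtain e = read share / cell share.
4. Divide each swab read share by its e, then divide each quotient by the sum of all the quotients. Try a range of e for species without isolates.
5. Apply the same calculation to the uneven mixtures to see how much error remains.

Name a most numerous species only if its lead survives that uncertainty.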